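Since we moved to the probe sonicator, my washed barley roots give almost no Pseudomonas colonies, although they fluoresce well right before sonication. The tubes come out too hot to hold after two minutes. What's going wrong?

You're almost certainly cooking the bacteria. Too hot to hold means roughly 50 °C or more, which kills Pseudomonas quickly, and a probe can also rupture cells even when cold.

Put the tube in ice water, use 5 to 10 mL of chilled buffer, and start at 10 to 20% amplitude with three 5 second pulses, 30 seconds apart. Check that the liquid stays below about 25 °C.

Test this first on a bacterial suspension, plating it untreated, after your old settings and after the gentle ones. If the gentle treatment still lowers counts despite staying cool, the probe is lysing cells. In that case, return to your previous method, use a sonicating bath, or vortex with glass beads. Grinding and plating the treated roots will show how much stayed attached.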